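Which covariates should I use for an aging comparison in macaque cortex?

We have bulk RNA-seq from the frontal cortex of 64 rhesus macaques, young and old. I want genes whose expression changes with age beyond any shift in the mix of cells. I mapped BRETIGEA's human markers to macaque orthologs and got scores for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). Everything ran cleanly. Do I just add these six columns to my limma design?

Test them first, because the software returns a score even when the markers share almost no signal. In aged human cortex, BRETIGEA's OPC markers correlate at only about 0.1, against roughly 0.4–0.8 for other types, and give unstable estimates. The default there is to keep the other five. That default is not established for macaques, so let two checks decide.

1. For each type's top 100 markers, calculate the median pairwise Pearson correlation across animals. As rough guides, 0.1 argues for exclusion and 0.4 or higher is usable.
2. Randomly draw 50 of the top 500 markers (25 of 250 for OPCs) and recompute the scores. Repeat 100 times and correlate the scores between runs.

Drop types that fail both. Correlating a score with its own markers proves little, since it was built from them.

If only OPCs fail, fit this to expression not already corrected for covariates:

`~ age + sex + batch + RIN + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

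Report the unadjusted fit too. Neither model identifies which cell type changed its expression.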